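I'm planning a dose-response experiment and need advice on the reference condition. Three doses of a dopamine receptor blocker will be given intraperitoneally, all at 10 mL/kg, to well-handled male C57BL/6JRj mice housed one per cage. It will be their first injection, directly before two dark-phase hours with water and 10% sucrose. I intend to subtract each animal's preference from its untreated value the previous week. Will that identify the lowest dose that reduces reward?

That subtraction could make even an inactive dose look effective. A first injection raises water drinking in this test, probably because it is stressful. To illustrate, a mouse taking 2 mL of sucrose scores about 98% with 0.05 mL of water, but 80% with 0.5 mL.

Your reference should come from mice already accustomed to being injected. Keep three or four stable untreated sessions, corrected for drip, to establish the normal water range. Follow them with a vehicle injection before every session on consecutive days, with no break before dosing. Budget about two weeks altogether. When water on injected days has stayed in range for about three sessions, use those sessions as the reference. If it remains high, carry on, however stable the sucrose looks.

Add a fourth group that receives vehicle on the dosing day, and plot water and sucrose against dose separately. Choose your lowest effective dose by comparison with that group, and do not count a preference drop as reduced reward when only water has changed.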